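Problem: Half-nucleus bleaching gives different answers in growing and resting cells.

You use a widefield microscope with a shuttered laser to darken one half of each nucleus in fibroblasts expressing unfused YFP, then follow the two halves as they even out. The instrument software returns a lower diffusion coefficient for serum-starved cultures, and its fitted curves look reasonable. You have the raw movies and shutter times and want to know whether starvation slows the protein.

Possible cause: A few percent of the YFP may move slowly. Those molecules remain on the illuminated side, bleach heavily and are replaced late, so a one-component fit can fall with no change in fast diffusion. Ignoring movement while the shutter is open also biases D.

Diagnosis: Do not assume this pool exists, because laboratories differ on whether free fluorescent protein has one. Refit both conditions with a single diffusing species confined to the nuclear outline, simulating the actual shutter time and the gap before imaging. Match the bleaching rate to the first recorded profile and retain the late frames. Average the residuals over nuclei, since a slight early error is easily missed in one trace.

Remedy: If a mismatch repeats, introduce a slow species, distributed uniformly before the bleach, and retain it only if the mismatch disappears. Should its coefficient wander, share it across nuclei and confirm your conclusion with it fixed at 0.5 and 1 µm²/s. Assess starvation's effects on fast D and slow fraction separately. If one species suffices, report that fit, noting that a small pool could remain undetected.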